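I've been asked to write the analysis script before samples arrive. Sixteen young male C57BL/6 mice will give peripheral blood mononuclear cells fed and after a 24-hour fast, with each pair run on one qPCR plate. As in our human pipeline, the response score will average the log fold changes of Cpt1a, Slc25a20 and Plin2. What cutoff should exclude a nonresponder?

Plate effects needn't detain me, because each animal's samples share a plate.

The score, though, inherits its signs from another species. Any average like this assumes that its components move in the expected direction. If they stall or reverse, responders rank as failures wherever I draw the line.

These PPARα targets rise in people, but in the mouse cells Cpt1a and Slc25a20 can be flat while Plin2 drops. Why is unknown. A responding mouse could therefore score below zero, and my script could delete most of the cohort.

I'll ask for Srebf1, Insig1 and Scd1 instead, and score SREBP-1 pathway repression. The evidence from other labs is inconsistent, so we need a pilot to verify the decrease. The script will calculate ΔΔCt as fasted minus fed ΔCt, and test whether 2^(−ΔΔCt) is below one across the group. I won't set an individual expression cutoff, since mice that start low tend to fall less. Doubtful fasts will be flagged from glucose, ketones and weight loss.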